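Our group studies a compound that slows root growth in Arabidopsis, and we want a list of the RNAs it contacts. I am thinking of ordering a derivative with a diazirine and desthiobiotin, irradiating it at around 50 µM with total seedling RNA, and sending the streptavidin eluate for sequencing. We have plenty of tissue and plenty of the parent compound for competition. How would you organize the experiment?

Change the order to a diazirine-alkyne probe, so that the tag goes on after crosslinking, and get a matched ligand-free probe too. With Ribocil in purified E. coli RNA, a pretagged probe can collect substantial unrelated RNA while passing target competition, and can miss a target in sequencing. The full click workflow is two- to threefold more selective there by RT-qPCR. For your compound and plant RNA, treat that background as a risk to check.

Incubate each probe, at equal concentration, with 5–10 µg of refolded RNA for 30 minutes at 37 °C, protected from light. Give 15 minutes at 365 nm and ethanol-precipitate. Click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate for an hour at 37 °C, then reprecipitate and capture on streptavidin.

Include a DMSO pulldown and assay two unrelated transcripts by RT-qPCR to see how much the ligand-free probe brings down. Expect some background, and build your list from RNAs enriched over that probe.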